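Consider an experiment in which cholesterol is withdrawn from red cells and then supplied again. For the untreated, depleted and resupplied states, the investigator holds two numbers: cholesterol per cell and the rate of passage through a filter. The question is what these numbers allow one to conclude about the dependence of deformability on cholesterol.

Start with what extraction measures. Cholesterol lies in rim domains (R), in central domains shared with sphingomyelin (S), and in the remaining membrane (M). Solvent pools them, giving

C = R + S + M.

A rescue argument requires the original state to be recovered, but an unchanged C constrains only the sum. Any deficit in R can be balanced elsewhere. Add-back can indeed restore C while rim domains remain absent and filtration remains impaired. We therefore need an observation that preserves position, and its requirements follow in turn.

First, the reference must retain its domains. Cold storage removes them, so all three states come from one fresh donation, with washed-cell extracts confirming depletion and return without overshoot.

Second, labelling must preserve shape, which excludes filipin. Use the non-lytic cholesterol probe mCherry-D4 in 1 mg/mL albumin, cleared for 10 minutes at 20,000 g. Apply 0.55 µM to living cells in suspension for 25 minutes at 20 °C, and wash gently.

Third, temperature and spreading change domains, so both must be fixed. Allow four minutes of attachment on poly-L-lysine, a medium change and four minutes of spreading, then image confocally without delay. Unspread cells in uncoated chambers provide a check on position.

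Fourth, the central class needs its own marker, supplied by 0.75 µM BODIPY-sphingomyelin for 15 minutes on another attached aliquot.

Finally, total fluorescence is merely another sum, so domains must be counted on each visible face:

N = N(rim) + N(centre), and f = N(rim)/N.

The fraction f is undefined when no domains exist. Repletion is complete only when C, the counts and f all regain untreated values. With no validated cutoff, tolerances must come beforehand from untreated replicates. If only C and central domains recover, the rescue's premise fails, and poor filtration cannot exclude cholesterol or establish nonspecific damage.

This reasoning does not show that rim domains govern deformability. Observations are few, made at room temperature with one regimen, and possibly influenced by the probe, so each new condition needs its own check.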